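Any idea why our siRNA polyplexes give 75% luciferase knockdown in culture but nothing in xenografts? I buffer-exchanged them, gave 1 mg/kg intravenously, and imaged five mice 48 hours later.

My best bet is that too little intact siRNA reaches the tumor cells. Polyplexes that work in culture often aggregate or fall apart in blood, and the survivors mostly go to liver and spleen. First, though, rule out the buffer exchange, since cationic particles stick to columns and filters and can aggregate in salt, including during desalting into PBS.

Test the exact injectate on cells beside unexchanged material at the same nominal dose. Check size by DLS and measure siRNA recovery with RiboGreen after heparin displacement, using matched standards. If recovery or potency drops, skip the exchange and formulate directly in 5% glucose with 10 mM HEPES. If you need the exchange and it leaves aggregates beside a main population well below 200 nm, try a 0.22 µm PVDF filter. Losses depend on the formulation, so recheck size and dose from the siRNA measured in the filtrate.

If the injectate is fine, incubate it in 50% mouse serum at 37 °C for an hour and run a gel with and without heparin to look for release or degradation. Then give three mice polyplexes containing Cy5-labeled siRNA and image excised organs at four hours. Mostly kidney signal suggests dissociation, lung suggests aggregation, and liver and spleen suggest phagocytic clearance. PEG shielding helps with the last two, while dissociation calls for crosslinking or a more hydrophobic polymer. Use chemically stabilized siRNA, and section the tumors, because particles may be stranded around vessels.

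Dose and readout could also hide a real effect. A single 1 mg/kg dose is modest for tumors, and five mice can easily miss 30% knockdown. Once tolerability is established, try 2 to 3 mg/kg daily for three days, with eight to ten mice per group and a nontargeting control. Image at baseline and 24, 48 and 72 hours after the last dose, at the luciferin plateau, normalizing to each mouse's baseline and tumor volume.

As a fallback, inject 5 to 10 µg intratumorally. Knockdown there points to systemic delivery as the barrier, while none suggests poor penetration, uptake or endosomal escape.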